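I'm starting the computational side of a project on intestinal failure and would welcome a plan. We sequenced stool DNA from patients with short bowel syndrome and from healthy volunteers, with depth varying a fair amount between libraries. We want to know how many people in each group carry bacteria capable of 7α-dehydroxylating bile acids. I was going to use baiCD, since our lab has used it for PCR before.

I would build the analysis around baiE. Your patients may have baiCD while making almost no secondary bile acids. Adding baiA, baiB, baiF and baiH won't rescue it, because they can appear in those same samples.

Collect all eight proteins, where present, from Clostridium scindens, uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25, and add homologs as decoys. Classic producers may supply only a small share of gut baiE, so negatives depend on this breadth. Looser matching is a poor replacement because it picks up baiE-like genes with no complete operon.

Try 80% identity across 30 residues, with two independent fragments per gene, then examine the genes separately. Count someone as a carrier when baiE comes with baiG or baiI, verifying the other five as well. With none of those three, record a negative, cautiously if the library is shallow. Inspect anything in between and let baiE settle it, as missing baiG or baiI is compatible with production.

Expect most volunteers to be positive, but suspect nonspecific hits if nearly every patient is. Support for this scheme is thin, so test a subset against fecal deoxycholic and lithocholic acids.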